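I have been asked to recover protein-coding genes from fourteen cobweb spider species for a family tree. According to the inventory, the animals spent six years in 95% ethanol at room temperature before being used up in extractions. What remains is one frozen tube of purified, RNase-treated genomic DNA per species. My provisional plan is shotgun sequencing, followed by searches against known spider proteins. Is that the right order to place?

A hurried reading of the storage history would have me ordering transcriptomes and paying for empty libraries. Whole cobweb spiders can still give useful RNA after years in 95% ethanol, so spare bodies would have merited a trial beside a fresh control. But I have no bodies, and the RNase treatment removed the RNA from these tubes. The genes are still there in the DNA. I will check its concentration and fragment size, recover exons by homology after sequencing, and filter out contaminants. I am placing the shotgun order as planned.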